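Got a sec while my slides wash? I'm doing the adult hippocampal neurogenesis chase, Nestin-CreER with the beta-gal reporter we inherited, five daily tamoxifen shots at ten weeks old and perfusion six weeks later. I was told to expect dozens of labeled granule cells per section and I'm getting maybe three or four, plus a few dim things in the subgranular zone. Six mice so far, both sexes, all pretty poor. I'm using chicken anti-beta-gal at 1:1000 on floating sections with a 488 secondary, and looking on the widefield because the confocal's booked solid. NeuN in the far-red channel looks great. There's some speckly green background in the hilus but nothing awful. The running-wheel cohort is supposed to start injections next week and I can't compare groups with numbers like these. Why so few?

My bet is that you're missing labeled cells, because beta-gal from reporters like R26R is often faint in adult granule neurons. Good NeuN staining doesn't rule that out. In order of likelihood:

- Detection is weak. Try spare sections at 1:250 to 1:1000 for 48 hours at 4°C with 0.3% Triton, then use tyramide or biotin amplification. Cy3 or DAB should stand out better against those speckles, which are probably lipofuscin. Include a reporter-negative control, and keep future postfixes to two to four hours.
- Recombination is poor. Nestin-CreER lines vary enormously, so identify yours and the reporter. Use fresh, fully dissolved tamoxifen, typically 100 to 180 mg/kg daily for five days, within your approved protocol.
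- Neurogenesis is low. This is less likely at that age, and plentiful doublecortin cells would argue against it.

The quickest test is amplified staining, X-gal and doublecortin on adjacent sections this week, adding olfactory bulb if you kept it, since that should have many labeled cells. If counts jump, it was detection. If they stay low with healthy doublecortin, suspect recombination or poor reporter expression, and pilot a higher dose or cross to Ai14.

Hold the wheel cohort's injections until you know. If they can't slip, add BrdU at 50 mg/kg daily for five days during running, so BrdU/NeuN counts give you an independent comparison.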